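What does a positive control actually prove? On a yeast blot, normal Chk1 protein shifts visibly when DNA damage causes its phosphorylation. A weakly phosphorylated mutant may show no shift, simply because too little is modified to see. The control vouches only for large signals.

Or take an auditory brain slice. A mild current sets off a network burst, probably through a few excitable cells, so the stimulus evidently works. Yet many directly connected neurons stay silent until you turn it up. Both times, a conspicuous success conceals quieter cases.

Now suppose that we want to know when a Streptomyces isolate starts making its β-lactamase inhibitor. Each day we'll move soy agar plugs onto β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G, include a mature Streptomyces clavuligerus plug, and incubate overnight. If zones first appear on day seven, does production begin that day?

Again we're trusting blanks from a test proved on a strong signal, and its threshold can make a gradual rise look like a switch. Young cultures are our faint mutant and our silent neurons. They may inhibit some enzyme, but the remainder probably handles that little penicillin, so we risk dating the onset too late.

Our remedy resembles turning up the current more than improving the blot. In this assay, 60 µg/mL can uncover activity that 6 misses, even with a perfect control. So run each day's plugs at 0, 6 and 60. Make sure that the lawn grows evenly at 60, including around sterile plugs. Then report the earliest penicillin-dependent zone as first detection, and state the dose.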